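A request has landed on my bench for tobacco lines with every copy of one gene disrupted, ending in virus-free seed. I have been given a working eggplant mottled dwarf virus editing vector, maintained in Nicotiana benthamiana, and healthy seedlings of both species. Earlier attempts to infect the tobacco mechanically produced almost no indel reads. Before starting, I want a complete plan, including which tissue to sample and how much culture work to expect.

A graft can carry the vector across, and its orientation is my biggest decision. My instinct is to make tobacco the growing tip, where phloem delivers its contents. Yet tobacco serving as the rootstock edits around three times as well, perhaps because infection spreads further through it. This rests on little testing, and I can check it by sequencing tobacco from both arrangements.

Everything stays in insect-proof containment. At six to eight weeks, I pair plants with similar stems and top the tobacco, sparing several leaves and axillary buds. A wedge of N. benthamiana shoot goes into a split about 1 cm deep, and I bind the join. The grafts get seven days of constant light at 27°C and 80% humidity, followed by 16-hour days at 25°C.

Only after healing do I rub two scion leaves with fresh infected N. benthamiana sap and rinse them. The scion should show systemic symptoms in two weeks or so, and the tobacco side shoots two weeks after that. One more week on, I collect their young symptomatic leaves, sequence each homeolog, and rank the leaves by indel reads divided by total reads.

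Sterilized discs from the top leaves spend four to six weeks on nonselective Murashige and Skoog medium containing 1 mg/L benzylaminopurine. Shoots then need about three weeks without hormone to root.

I must not read leaf percentages as plant percentages. Uninfected cells seem to regenerate preferentially, so leaves at 60% should give roughly 30% edited plants. For full knockouts I will cautiously allow seven regenerants per plant wanted, then add spares.

Finally, I genotype all copies and run RT-PCR for virus. Perhaps only a tenth will be both edited and virus-free, so I also keep infected knockouts, whose seed should be clean. I self them and test the offspring for virus and edits, since chimeras may not transmit their mutations.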